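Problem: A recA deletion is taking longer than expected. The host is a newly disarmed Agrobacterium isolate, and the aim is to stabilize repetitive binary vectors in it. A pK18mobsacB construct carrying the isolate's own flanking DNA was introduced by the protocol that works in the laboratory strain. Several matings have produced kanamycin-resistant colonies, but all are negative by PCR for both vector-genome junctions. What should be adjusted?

This host may not integrate the donor before losing it, which extra screening or sucrose cannot fix. Plate untransformed cells to check for native resistance.

Switch to a replicating pVS1 donor, which should give recombination more time. Put FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, with sacB and eforRed on the backbone. Grow transformants overnight in antibiotic-free broth, then plate on M9 with spectinomycin and 10% sucrose. Pick green colonies lacking red. Evidence across strains is thin, so verify replacement with primers outside both arms before excising the cassette with Flp.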